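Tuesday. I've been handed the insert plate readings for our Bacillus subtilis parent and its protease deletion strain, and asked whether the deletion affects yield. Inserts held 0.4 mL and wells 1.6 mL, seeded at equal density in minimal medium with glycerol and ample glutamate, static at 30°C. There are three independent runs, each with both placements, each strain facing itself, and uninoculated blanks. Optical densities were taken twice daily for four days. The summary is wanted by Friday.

Does it matter which strain got the big compartment? The mutant's starting share is its density times its volume, divided by that product summed over both strains. That gives 1.6/2.0 = 0.8 with the mutant in the well, and 0.2 the other way round.

If protein were the only nitrogen source, 0.8 would worry me. The parent would pay for all the protease while the mutant took much of the released food through the membrane, and both might fail to grow. I would need a range of ratios and substrate levels to interpret that.

But this medium has ample glutamate, and the carbon comes as glycerol. Both strains take those up directly, so nobody's food depends on the protease. Its cost should also be tiny in such a medium. An ordinary yield comparison will answer the question.

Here is what I'll do.

1. I'll subtract the matching blanks and correct for any dilutions, keeping to the reader's linear range.
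2. I'll plot each curve and confirm that it levels off. About three days is a reasonable allowance on glutamate, so four should cover it.
3. I'll take plateau density minus starting density as the yield.
4. I'll compare insert with insert and well with well, since aeration and evaporation can depend on position.
5. I'll calculate the log of the mutant-to-parent yield ratio within each run, then report the back-transformed mean and confidence interval for each position. The independent run is my replicate.

I expect similar yields, although three runs could miss a small difference. Findings on such mixtures vary between labs and organisms, so while plotting I'll check that each strain grows about as well opposite its partner as opposite itself. Those readings are already in the file. No extra cultures are needed, and I can start on the blanks now.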